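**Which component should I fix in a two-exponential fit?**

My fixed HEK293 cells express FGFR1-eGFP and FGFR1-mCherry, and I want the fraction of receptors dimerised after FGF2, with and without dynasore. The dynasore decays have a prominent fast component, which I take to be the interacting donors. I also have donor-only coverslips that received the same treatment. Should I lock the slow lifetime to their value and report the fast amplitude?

Fit those donor-only coverslips first. If the fast component appears there too, but not with vehicle, it isn't dimers.

Dynasore is a broad emitter that can stay through fixing, permeabilising, borohydride and washing, and seep across the mounting medium. Its light can bring eGFP's apparent 2.0 ns down to around 0.7 ns, and your software will happily call that interacting donor. Locking to a treated reference won't rescue the fit, because the drug's contribution depends on each cell's brightness.

How much survives your protocol is uncertain, as evidence is sparse. Find out by mounting cell-free and untransfected coverslips with drug or vehicle and viewing both channels without background subtraction. Divide the extra counts in treated untransfected cells by total counts in expressing cells. A ratio of 0.15 is enough to fake roughly 10% FRET.

Also measure acceptor anisotropy with polarised donor excitation, which should fall if transfer is real. If contamination is appreciable, use dynamin knockdown. Including a measured background decay is defensible only if it returns treated donor-only cells to the vehicle lifetime.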